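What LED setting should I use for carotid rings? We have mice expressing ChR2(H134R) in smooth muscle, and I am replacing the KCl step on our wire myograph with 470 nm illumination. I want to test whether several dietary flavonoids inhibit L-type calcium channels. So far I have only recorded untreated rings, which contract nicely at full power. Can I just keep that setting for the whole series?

Under bright light, ChR2 arteries develop nearly full force even when their L-type channels are completely blocked, so full power could hide an active flavonoid. Calcium seems to enter through the opsin, although that is inferred from pharmacology. Check your own rings by running two light-response curves over roughly 0.01–7 mW/mm², one untreated and one in 1 µM nifedipine. Pick an intensity inside the range where nifedipine removes at least 95% of plateau tension, even though force will be modest. Brighter light also alkalinizes cells, so verify intracellular pH before exceeding 0.1 mW/mm².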